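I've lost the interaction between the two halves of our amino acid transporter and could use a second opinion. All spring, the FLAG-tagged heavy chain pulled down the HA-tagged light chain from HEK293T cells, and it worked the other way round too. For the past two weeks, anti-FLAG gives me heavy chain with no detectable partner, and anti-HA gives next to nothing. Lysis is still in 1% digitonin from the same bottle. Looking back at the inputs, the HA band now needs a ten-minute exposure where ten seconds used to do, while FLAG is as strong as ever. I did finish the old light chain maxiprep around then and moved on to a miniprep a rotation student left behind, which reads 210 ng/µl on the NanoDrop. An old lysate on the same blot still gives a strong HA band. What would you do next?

I'd replace the miniprep, because you've most likely lost light chain expression while the interaction itself is fine. The HA input collapsed when the DNA changed, the old lysate shows that HA detection works, and the strong FLAG signal says the cells still transfect. With so little light chain, both IPs would look just as you describe.

The likeliest fault is that the tube holds much less intact plasmid than the reading suggests, since the NanoDrop also counts RNA, genomic DNA and degraded material. Next is a wrong or altered construct, such as a different backbone or a mutated clone. Endotoxin or salt carryover comes last, as I'd expect that to reduce the co-transfected heavy chain too.

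Today, run a nominal 300 ng on an agarose gel, both uncut and as a diagnostic digest, beside a trusted plasmid of known concentration. A faint band, a smear or a cloud of RNA points to a poor prep, while unexpected fragments point to the wrong construct. A dye-based reading, such as Qubit, will give you a better concentration. If it looks fine, send it for whole-plasmid sequencing and check the promoter, start codon and tag.

Meanwhile, retransform from the old maxiprep tube. Even if it looks empty, rinsing it with 10 µl of TE usually recovers enough for colonies. Failing that, use your glycerol stock or the original source. Make an endotoxin-free midi or maxiprep, sequence it and freeze a glycerol stock.

Before repeating the IPs, transfect the new prep and the miniprep side by side in a six-well plate, each with heavy chain at your usual ratio, and blot the inputs at 24 to 48 hours alongside the old lysate. Once HA is back to a ten-second exposure, I'd expect the co-IP to return with your protocol unchanged. If verified DNA also expresses poorly, thaw fresh cells and check that nobody has started boiling the samples, which aggregates these very hydrophobic light chains.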